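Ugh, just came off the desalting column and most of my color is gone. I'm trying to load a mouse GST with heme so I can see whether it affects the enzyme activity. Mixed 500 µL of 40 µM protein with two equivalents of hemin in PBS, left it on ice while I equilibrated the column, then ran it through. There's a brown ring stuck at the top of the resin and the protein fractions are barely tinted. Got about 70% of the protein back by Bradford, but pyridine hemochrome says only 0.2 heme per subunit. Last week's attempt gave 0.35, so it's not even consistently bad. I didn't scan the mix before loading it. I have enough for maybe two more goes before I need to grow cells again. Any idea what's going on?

Most likely, much of the hemin aggregated in PBS and stuck to the resin, which can also strip reversibly bound heme.

I'd skip the column and add hemin directly to the activity assay, which takes very little protein.

1. Dissolve hemin fresh in DMSO and try 0.01 to 10 µM, keeping DMSO at 1% throughout.
2. Preincubate with enzyme for 10 minutes at room temperature. Include no-enzyme blanks, since hemin absorbs at 340 nm, and add glutathione last because it reacts with heme.
3. Check binding by scanning 5 µM protein plus equimolar hemin against hemin alone. A shifted Soret peak points to loss on the column, while no change suggests poor loading.

If you need a loaded stock, add one equivalent gradually, incubate for 30 minutes, spin, and use the supernatant.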